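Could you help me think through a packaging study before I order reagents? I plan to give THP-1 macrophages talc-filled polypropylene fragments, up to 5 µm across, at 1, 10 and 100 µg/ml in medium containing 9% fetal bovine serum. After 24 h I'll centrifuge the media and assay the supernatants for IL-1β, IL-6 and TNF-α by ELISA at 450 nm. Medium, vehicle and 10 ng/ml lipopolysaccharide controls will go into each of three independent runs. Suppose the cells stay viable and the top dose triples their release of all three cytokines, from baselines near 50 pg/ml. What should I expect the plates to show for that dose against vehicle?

A sandwich ELISA captures dissolved cytokine and is washed before color develops, so any fragments that escape your spin will be gone before the 450 nm reading. Plastic can adsorb cytokines in culture, but your top dose offers roughly a few square centimeters per ml, enough to hold a microgram or so of protein. Your serum supplies around 3 mg/ml and will coat that surface first, so losses should be small.

Expect clearly stronger yellow in the top-dose wells for all three cytokines, corresponding to about 150 pg/ml against 50 pg/ml for vehicle. Read that threefold rise from the standard curves, since raw absorbance includes background and need not triple.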